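A cell biologist would naturally assume that a response abolished by S94A, a mutation in the gene regulator YAP, requires the partner it was designed to detach, TEAD. But association with another partner, SRF, weakens too. Some mammary responses lost in the mutant actually grow when TEAD is depleted.

Virologists meet a similar difficulty with HIV integrase. Mutations that prevent RNA binding also prevent binding to the host protein INI1, so faulty maturation cannot be assigned to RNA alone. In both fields, a supposedly precise change strikes a shared component.

**Exercise**

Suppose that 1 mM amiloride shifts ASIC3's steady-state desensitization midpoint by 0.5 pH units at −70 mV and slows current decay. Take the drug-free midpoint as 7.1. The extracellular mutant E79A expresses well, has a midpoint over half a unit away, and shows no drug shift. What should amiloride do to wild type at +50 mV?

**Solution**

The only clue to location is a mutant that may have lost more than one function. E79A corresponds to the YAP and integrase variants, drug binding to the targeted interaction, and normal gating to the overlooked partner. Its displaced baseline shows that gating has changed. Reading it as a pure binding mutant would put the site outside the membrane field and wrongly predict another 0.5-unit shift.

The actual answer cannot be deduced from the mutant. At +50 mV, where pore block weakens, the shift falls to about 0.1 units, while decay remains slowed. Amiloride in the pore may obstruct desensitization until voltage expels it. To check this in your cells, measure block, decay and midpoint separately at both voltages, with and without drug. Keep calcium and pipette solutions constant, and space conditioning points 0.05–0.1 units apart near the control midpoint.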